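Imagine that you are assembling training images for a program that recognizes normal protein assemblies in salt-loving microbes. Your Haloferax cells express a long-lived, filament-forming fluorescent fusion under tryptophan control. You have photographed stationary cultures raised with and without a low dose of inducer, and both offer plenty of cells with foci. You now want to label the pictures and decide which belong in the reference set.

Very little polymerizing protein can make a focus, so two cultures can be equally spotty for different reasons. Leaky expression leaves multiple little foci, whereas sustained induction, however modest it seems, can leave one about tenfold brighter. Before labelling, compare count, size and raw intensity under matched exposure. Then dilute both cultures and watch for 18 hours. The faint kind should be gone within roughly 12. Exclude bright survivors as likely aggregates, and collect reference images from regrown cells with minimal induction. The evidence here is narrow, so verify that timing for your protein.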